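Dear colleague,

A hasty reader, seeing a gene lost from brown fat and intact in several other organs, would declare the Ucp1-CreERT2 mouse perfectly specific. Yet this deletion tool also acts in a few cells of the brain's choroid plexus, which such checks skip.

Likewise, PCR primers trusted to detect only the diatom Pseudo-nitzschia amplify another genus in Arctic water, adding a false species to the tally. Both reputations for specificity outran the places examined. That brings me to your plan.

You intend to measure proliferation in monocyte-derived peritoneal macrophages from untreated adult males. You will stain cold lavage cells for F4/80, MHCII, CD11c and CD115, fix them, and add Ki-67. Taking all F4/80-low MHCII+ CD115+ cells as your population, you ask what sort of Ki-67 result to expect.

You too are letting one label define a population, and any unrecognised carriers will lend it their properties. CD115 corresponds to the primers, and apparent conventional dendritic cells to the second diatom. They sit alongside macrophages in the CD115+ CD11c+ subset. Expect a blended percentage, too high for macrophages if the dendritic cells divide more, and too low if they divide less.

Since you are fixing anyway, permeabilise and stain RELMα alongside Ki-67. Neither CD64 nor CD206 will substitute. Set its threshold on an identically treated tube lacking only that antibody. Score the RELMα-negative double-positive cells separately as dendritic cells, and read macrophage proliferation from the RELMα-positive ones together with all CD115+ CD11c− cells.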